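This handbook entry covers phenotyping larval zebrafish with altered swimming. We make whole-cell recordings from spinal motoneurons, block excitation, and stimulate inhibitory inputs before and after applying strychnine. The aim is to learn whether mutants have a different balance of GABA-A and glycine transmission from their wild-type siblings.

Compare slope conductances from both components' current-voltage curves in every neuron.

1. Evoke IPSCs across −105 to +15 mV. One voltage can hide a component, since reversals may lie 10–15 mV apart and up to about 30 mV below calculated ECl.
2. Repeat in strychnine to isolate GABA-A, verifying with gabazine.
3. Correct junction and series resistance errors, because obtaining glycine by subtraction requires matched voltages.
4. Compare slopes at −60 mV, which reveal conductance even where current vanishes.
5. Inspect both zero crossings, because findings vary and fish may lack these offsets.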